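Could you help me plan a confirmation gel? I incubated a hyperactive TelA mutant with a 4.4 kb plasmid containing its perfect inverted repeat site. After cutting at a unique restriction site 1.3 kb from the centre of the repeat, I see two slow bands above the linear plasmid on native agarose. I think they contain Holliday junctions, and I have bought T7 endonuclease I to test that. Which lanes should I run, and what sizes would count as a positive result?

Look chiefly for 3.1 and 1.3 kb, the lengths of the individual arms. The textbook model has two opposing strands cut, leaving two arms per product. Junctions like yours instead behave mostly as though all four strands were cut, so insisting on textbook sizes could make you reject a real junction.

1. Form the junctions on negatively supercoiled plasmid, which favours recombination, and linearize afterwards.
2. Measure from the centre of the site to each end. Here a = 1.3 kb and b = 3.1 kb. Mark these as the likely dominant bands. They are equimolar, so the shorter will stain more faintly.
3. Mark the secondary products at 2a = 2.6 kb, a + b = 4.4 kb and 2b = 6.2 kb. Sites can pair in either orientation, and 2.6 and 6.2 kb indicate that like arms were joined.
4. Purify each slow band separately, since leftover substrate would hide the 4.4 kb product. The slower one may be a multimer with several junctions. It may give more two-arm products, but arms should still predominate.
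5. Digest each with 3 units for 10 minutes at 30 °C and run a native gel. Expect mainly arms even under these mild conditions.
6. Include each purified species without nuclease. Ordinary telomere resolution also gives 1.3 and 3.1 kb, so you must show that these bands depend on the digest.
7. Include unreacted linear plasmid with nuclease, to exclude cleavage of the site itself.

If both controls are clean, conversion of a slow band into the two arms is consistent with a Holliday junction. Arms cannot reveal pairing orientation. For that, try less enzyme and a time course, and do not count on an asymmetric centre to restore the larger products.

This expectation rests on qualitative gels from one resolvase system in one lab. Symmetry is an unproven cause and overdigestion has not been excluded, so your proportions may differ.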